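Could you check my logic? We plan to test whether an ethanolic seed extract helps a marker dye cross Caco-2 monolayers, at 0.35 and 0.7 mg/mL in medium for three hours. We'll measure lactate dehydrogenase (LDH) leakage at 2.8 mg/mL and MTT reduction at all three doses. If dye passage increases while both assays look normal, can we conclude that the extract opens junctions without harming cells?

Your membrane test and your experiment sit at different concentrations of something that prefers solvent to water. Such materials can cluster as loading rises, and their response may then fall. Soap-like compounds binding bacterial lipids give an example: their fluorescence signal climbs and then drops, probably because mixed clusters capture and dim the reporting dye.

For you, LDH is the signal that could drop. Harmful constituents may precipitate at 2.8 mg/mL yet remain available at your working doses, so you could mistake passage through damaged cells for junction opening.

I wouldn't draw that conclusion yet. An ethanolic extract can cause detergent-level leakage four to eight times below a dose that gives baseline LDH, although precipitation isn't proven to be the reason. MTT can remain high at three hours despite the leakage.

Please measure LDH at seven twofold doses from 0.044 to 2.8 mg/mL, with matched ethanol, vehicle and full-lysis controls. Compare the absorbance of cell-free mixtures before and after gentle spinning to detect precipitation. Keep only doses below the first with more than 10% release, and confirm LDH in the transport wells themselves.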